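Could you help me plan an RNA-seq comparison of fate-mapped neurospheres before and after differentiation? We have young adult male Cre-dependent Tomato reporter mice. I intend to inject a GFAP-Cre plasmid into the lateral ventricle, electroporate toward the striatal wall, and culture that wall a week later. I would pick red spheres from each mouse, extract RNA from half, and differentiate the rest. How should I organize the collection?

First change the labeling: cross your reporter to hGFAP-CreERT2 and induce with tamoxifen. Electroporating this wall in adult mice marks surface cells that form only transient clusters, so you would have no red spheres to sequence, even with a Nestin or CAG promoter.

Give two tamoxifen gavages at your approved dose, wait seven days, and culture the dissociated wall in 20 ng/ml EGF. Describe the samples as GFAP-lineage, since induction labels GFAP-positive cells throughout the niche. Then pick only full-sized red spheres and split each mouse's harvest between your two conditions.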